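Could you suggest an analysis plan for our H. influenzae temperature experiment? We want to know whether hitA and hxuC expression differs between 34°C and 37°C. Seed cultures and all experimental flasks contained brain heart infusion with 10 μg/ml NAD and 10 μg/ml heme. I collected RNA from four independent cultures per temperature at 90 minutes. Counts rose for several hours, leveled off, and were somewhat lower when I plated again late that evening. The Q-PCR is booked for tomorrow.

Go ahead with the RNA you have. A later fall in counts casts doubt on earlier samples when cells from a low-heme seed are moved into medium without heme. Their reserves probably run short early, and their RNA can be erratic even at peak counts. Your cells had ample heme in both seed and flask, and they grew for hours after harvest. The evening decline fits ordinary stationary-phase loss and gives no reason to change the seed.

1. Make your usual checks of RNA concentration and integrity, treat with DNase, and reverse-transcribe equal amounts.
2. Run hitA, hxuC and gyrA with no-template and no-reverse-transcriptase controls. Confirm that amplification efficiencies are near 100% and that gyrA is stable between temperatures.
3. For each culture, calculate ΔCt as target Ct minus gyrA Ct.
4. Subtract the mean ΔCt at 37°C from the mean at 34°C to obtain ΔΔCt, and report 2^(−ΔΔCt).
5. Calculate confidence intervals on the ΔCt scale, treating each culture as one replicate, and convert the limits to fold changes.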